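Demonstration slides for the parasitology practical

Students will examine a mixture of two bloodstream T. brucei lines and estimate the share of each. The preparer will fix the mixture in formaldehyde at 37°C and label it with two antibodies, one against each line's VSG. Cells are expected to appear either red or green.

1. Read the antibody labels. Some proteins beneath the coat lose their staining after direct warm fixation, despite Triton, and require chilling, pelleting, resuspension and fixation at 0°C. Both targets here are VSG, which stains just as well warm.
2. Fix for 10 minutes in 3% formaldehyde at 37°C, then wash twice to remove it.
3. Attach the cells to poly-lysine, block and stain without detergent, since the coat is exposed.
4. Issue these warm-fixed slides for the class to count.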